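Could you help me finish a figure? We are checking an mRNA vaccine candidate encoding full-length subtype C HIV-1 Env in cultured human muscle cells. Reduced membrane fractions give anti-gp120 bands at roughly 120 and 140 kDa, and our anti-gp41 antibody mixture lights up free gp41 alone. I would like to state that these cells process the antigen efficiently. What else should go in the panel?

Add a blot against the membrane-proximal external region, and meanwhile call the upper band probable precursor. Mixtures that readily detect free gp41 can miss gp160, even when it is plentiful at 140 kDa.

Subtype C often lacks the 2F5 epitope, so check your sequence and consider 4E10. Load untreated-cell membranes and a comparable amount of known gp160, which must stain for a negative to count. Weak specific staining of just the upper band supports precursor. Seek agreement from PNGase F and lectin blots, since the evidence is slim and comes from another system.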